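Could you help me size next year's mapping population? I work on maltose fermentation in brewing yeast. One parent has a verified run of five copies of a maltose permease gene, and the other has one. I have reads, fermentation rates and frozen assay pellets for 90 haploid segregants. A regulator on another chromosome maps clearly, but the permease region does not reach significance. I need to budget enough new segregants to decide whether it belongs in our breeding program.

Most people would simulate a larger cross, assigning five copies or one according to haplotype. That can badly overstate power, because tandem arrays may change size without any change in their flanking markers. Check yours before budgeting.

1. Obtain a count for all 90 segregants, using quantitative PCR on the pellets or mean deduplicated repeat coverage divided by single-copy flank coverage.

2. Compute f = (difference in mean copies between haplotype classes)/4, since your parents differ by four. For a linear effect, the population needed for a marker test grows roughly as 1/f². Classes averaging three and one would require about four times your simulated number.

3. Regress fermentation rate on measured copies separately for each regulator allele, and examine both confidence intervals. One background may respond alone, and your existing segregants may already reveal it.

4. Budget for filling sparse combinations of copy number and regulator allele, counting copies in every new segregant. Reserve funds for confirmation in otherwise identical clones, including a single-copy clone in the responsive background.

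If counts match the parents throughout, the conventional simulation will serve.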